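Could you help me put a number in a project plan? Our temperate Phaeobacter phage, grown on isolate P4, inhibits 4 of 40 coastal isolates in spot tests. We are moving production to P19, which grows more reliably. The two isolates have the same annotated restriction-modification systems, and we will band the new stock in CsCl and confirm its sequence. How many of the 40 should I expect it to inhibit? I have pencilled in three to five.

Widen that forecast considerably. The strain that last produced a phage can shift its spot-test range severalfold, even from a tenth of a panel to about seven tenths. Your count could stay near four, fall, or reach the high twenties.

Your checks cannot exclude this. The suspected cause is host-dependent DNA methylation, which ordinary sequencing misses and CsCl leaves in place. Matching annotations do not show which methylases are active.

Evidence on the size of such shifts is thin. If you have other phages grown on both isolates, use their shifts to guide the forecast. Then measure yours.

1. Grow one plaque-purified phage separately on P4 and P19.
2. Spot both stocks at equal titre in triplicate, recording clear, turbid and absent zones.
3. Calculate Dice similarity, 2c/(a+b), where a and b count the isolates each stock inhibits and c counts those shared.
4. If they differ, retest after purification and sequence both for mutations and contaminating prophages.

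Plate dilutions before calling any extra isolate a host, since concentrated spots can clear without replication.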